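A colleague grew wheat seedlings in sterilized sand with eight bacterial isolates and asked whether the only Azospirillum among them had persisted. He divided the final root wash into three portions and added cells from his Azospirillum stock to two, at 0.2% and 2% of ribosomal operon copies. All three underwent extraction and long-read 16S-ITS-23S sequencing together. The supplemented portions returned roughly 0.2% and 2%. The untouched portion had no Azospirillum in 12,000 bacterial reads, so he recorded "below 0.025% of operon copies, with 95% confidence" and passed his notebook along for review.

His conclusion is sound, and the figure can stay.

The thing to ask about any such entry is whether the organism would have produced reads had it been there. Where strains are unknown or untested, this type of sequencing can overlook a genus that makes up 10% or more of the bacteria. Finding the genus on other plants would not exclude that, and neither would a large library. In this experiment, though, the only candidate strain was added to the actual root wash before extraction and was recovered at the expected levels.

The review therefore follows the routine calculation.

1. Establish that the controls match the question. They contain the stock used to inoculate the seedlings, have the same background community, and went through the same processing as the negative portion.

2. Divide the observed share by the added share to estimate relative recovery. Both additions give a value near 1, so no correction is called for.

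3. Check the denominator. It should count bacterial reads that passed filtering in the untouched portion, leaving out plant organelle reads and reads from the supplemented portions. He used 12,000 bacterial reads from the correct library.

4. Divide 3 by the product of read count and relative recovery. This gives 3/(12,000 × 1), or 0.025%. At that abundance, sampling alone would produce a zero only about one time in twenty.

5. Check the wording. He correctly refers to operon copies and gives an upper limit without claiming that the strain died out. The limit describes the wash, so it says nothing about cells still attached to the roots.

No further assay is required. He should keep the recovery figures with the result, since findings on long-amplicon recovery differ among laboratories. Anyone adapting his protocol to other isolates or another kit should test it with similar additions of their own.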